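Why might a signal persist when its supposed source is absent?

In flow cytometry, cells are scored one by one for a green reporter protein. The inhibitor trans-Ned 19 is itself fluorescent, and can lift cells with no reporter over the threshold, giving false positives that increase with dose.

In antiparasitic screening, red fluorescence stands for parasites living within macrophages. Some flavonols keep the wells bright even as parasite numbers drop, probably because retained compound emits through the same filters. Both assays have a floor that the target doesn't set.

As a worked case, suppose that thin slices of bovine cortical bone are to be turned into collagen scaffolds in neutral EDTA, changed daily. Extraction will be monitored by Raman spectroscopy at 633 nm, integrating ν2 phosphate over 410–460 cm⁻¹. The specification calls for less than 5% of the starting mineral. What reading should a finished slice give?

A reading can reach zero only if nothing left in the sample contributes to it. Here apatite replaces the reporter, and organic matrix replaces the drug. The matrix has a shoulder near 393 cm⁻¹, and contributes even within this narrow window. Expect a plateau at very roughly a seventh of the starting area, though the evidence is too thin to make that a correction factor. Finished scaffolds could be rejected indefinitely.

Unlike a drug, the matrix has no known dose to match in a control. Widen the range to 375–500 cm⁻¹, place baseline anchors clear of the shoulder, and fit one organic Gaussian near 392 cm⁻¹ alongside four phosphate Gaussians. Sum only those four. Before applying so low a limit, estimate any organic signal still beneath them from a fully demineralised reference scaled to amide III.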